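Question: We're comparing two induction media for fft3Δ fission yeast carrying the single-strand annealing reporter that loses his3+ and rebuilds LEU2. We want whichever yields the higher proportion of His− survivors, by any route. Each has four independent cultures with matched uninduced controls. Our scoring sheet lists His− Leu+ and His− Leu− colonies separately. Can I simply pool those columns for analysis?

Best answer: Spontaneous marker loss is the usual objection, but your uninduced controls cover it.

Your Leu columns do rely on a downstream response, and those can miss real events, just as solvent-stressed corals can eject digestive filaments without ever bleaching. In fft3Δ, colonies that have completed annealing can fail on the leucine-free replica. That misleads anyone who uses the split between your two columns to assign pathways.

You only need their sum, though. A colony misplaced from one column lands in the other, so even extensive misclassification leaves your answer unchanged.

Go ahead and pool them. Divide by total survivors for each culture, correct for its uninduced background, and compare the media using the four cultures as your replicates.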